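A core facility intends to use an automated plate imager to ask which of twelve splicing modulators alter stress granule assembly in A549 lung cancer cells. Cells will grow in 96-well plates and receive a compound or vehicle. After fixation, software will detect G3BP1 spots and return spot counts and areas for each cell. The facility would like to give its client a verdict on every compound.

**Question 1. How should the plate be laid out, and why?**

Give every compound and vehicle matched wells with and without arsenite (0.25 mM, final 30 min). This matters most, because unstressed wells sit near zero and cannot show a loss of granules, however many cells are imaged. Isoginkgetin suppression occurs in A549 as well as U2OS cells, so check for it with the other compounds. Stain for G3BP1 and eIF4B, and adjust the arsenite dose first if most vehicle cells fail to respond. Measure granule area and the percentage of positive cells at several pretreatment times. In U2OS, 6 h of pladienolide B only shrinks granules, whereas 24 h nearly eliminates them.

**Question 2. If a compound produces spots without arsenite, is it a stress granule inducer?**

That needs further testing. Madrasin produces G3BP1 puncta in A549 cells, and spot-finding software can count these although they are not canonical granules. Co-stain for eIF3b, eIF4B and RPS6. In separate wells, apply cycloheximide (100 μg/ml, 30 min) or ISRIB pretreatment (5 μM), with arsenite granules as controls. Madrasin puncta, as characterized in U2OS, lack all three markers and withstand both drugs. Base the classification on the combined pattern.

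**Question 3. What follow-up is needed, and what should the client be told?**

For compounds that consistently give fewer or smaller arsenite granules, repeat with thapsigargin (1 μM, 1 h), and compare with SF3B1 siRNA (72 h) or a second inhibitor other than madrasin. These are practical checks, though others may serve equally well, and they do not establish action through splicing. Depleted cytoplasmic mRNA is a likely but incompletely tested cause; isoginkgetin may act on translation or condensation instead. Report confirmed decreases as suppression, and describe drug-only spots according to their classification. For compounds that neither make spots nor change arsenite granules, report no detectable effect at that dose and time.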